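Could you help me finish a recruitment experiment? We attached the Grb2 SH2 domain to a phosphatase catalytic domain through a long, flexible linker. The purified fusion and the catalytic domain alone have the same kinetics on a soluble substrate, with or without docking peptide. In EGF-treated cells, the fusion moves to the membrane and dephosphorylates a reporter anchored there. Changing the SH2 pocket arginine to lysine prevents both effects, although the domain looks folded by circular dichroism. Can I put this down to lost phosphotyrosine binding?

Yes, provided the ordinary controls hold. Pocket mutants become hard to interpret when the SH2 domain also activates its enzyme through a direct contact, as in Fes or Abl. There, a substitution can unsettle the contact while sparing the fold, so one compares ligand-free NMR spectra first. Your catalytic domain works equally well without any SH2 domain. There is no activating contact to spoil, and you can proceed without isotope labelling or interface mapping.

1. Confirm the binding defect. Titrate both purified fusions against a fluorescent phosphopeptide recognised by Grb2 and follow polarisation. This is the most important missing measurement, because your conclusion rests on it.

2. Finish the routine quality checks. Run both proteins on gel filtration to exclude aggregation, and assay the mutant on your soluble substrate to confirm that the preparation is active.

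3. Match expression in cells. Blot for the intact fusions, since low abundance or a cleaved linker would also reduce activity at the membrane. Compare cells with similar amounts of reporter.

4. Measure recruitment and reporter phosphorylation over the same EGF time course, using independent cultures. Include unstimulated cells and verify that the receptor responds in every group.

5. Run the catalytic domain alone alongside them. It shows how much dephosphorylation occurs without targeting, and a fusion that cannot bind should behave much like it.

If the mutant is intact, equally expressed and catalytically normal but cannot bind, conclude that phosphotyrosine binding brings your phosphatase to the membrane and is needed for efficient dephosphorylation of the reporter. Describe the mechanism as recruitment, since docking peptide leaves the enzyme's intrinsic activity unchanged.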